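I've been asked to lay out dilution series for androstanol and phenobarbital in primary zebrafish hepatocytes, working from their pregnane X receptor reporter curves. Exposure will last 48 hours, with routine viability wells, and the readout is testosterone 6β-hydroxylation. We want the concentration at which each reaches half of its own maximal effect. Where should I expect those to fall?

This means carrying numbers from a convenient cell into a more complicated one, where metabolism and other differences can reshape a response. For curve heights I'd be misled. The reporter favours androstanol, whereas hepatocytes reach about twice as much activity with phenobarbital, possibly because they clear the steroid.

But I'm being asked for midpoints, and for these two compounds in these cells, induction occurs over the concentrations that activate the reporter. This is the use for which the reporter is good. I expect roughly 20 µM for androstanol and 0.9 mM for phenobarbital. I'll build each series around its reporter midpoint in the ordinary way, which takes phenobarbital to about 3 mM, and read the half-maximal concentrations from standard Hill fits.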